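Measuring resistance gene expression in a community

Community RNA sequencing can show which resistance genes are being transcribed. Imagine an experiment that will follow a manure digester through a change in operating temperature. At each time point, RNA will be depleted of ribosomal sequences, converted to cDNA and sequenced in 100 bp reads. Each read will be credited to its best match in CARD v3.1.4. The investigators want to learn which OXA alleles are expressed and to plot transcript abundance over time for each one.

A read that falls within a shortened reference also matches the full-length allele containing it, whether the read comes from DNA or RNA. Keeping one hit hides this tie, and one transcript can be plotted as several weaker ones. In CARD v3.1.4, OXA-140 and OXA-33 are shortened copies of OXA-4. Together with OXA-31, they receive most of the hits where assembly recovers OXA-4. The shorter entries may owe their lead to the way the search orders equal matches.

Begin by aligning the leading references against their family. Compare lengths as well as identity, and trace every short entry to the full-length alleles that contain it. Inspect nearly identical entries in other families too, in case they are affected. Kinship alone does not justify combining them, since OXA-5 and OXA-129, at about 94% identity, can both be abundant and both assemble.

A feasible next step is to assemble each sample and compare complete coding sequences with the references, examining reference coverage and the next-best hits. A second read search that keeps all ties reveals how ambiguous the labels are, although it cannot supply the name.

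Where no complete sequence emerges, the traced allele may or may not be the source, as its relatives share long stretches with it. Simulate 100 bp reads separately from full-length OXA-4 and from each close relative, such as OXA-1 and OXA-31, and analyse them exactly as the real reads. The test passes only if the shortened labels arise from OXA-4 and from none of the others. In that event, try combining the shortened entries under OXA-4, count each read once, and list the labels combined. OXA-4 is then the candidate however few direct hits it has, and should not be replaced by the family's commonest member.

For the digester, plot an allele only when a complete assembled sequence or reads at its distinguishing positions support it. Otherwise, draw one curve for the OXA-1 family and name any candidate that passed in the legend.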